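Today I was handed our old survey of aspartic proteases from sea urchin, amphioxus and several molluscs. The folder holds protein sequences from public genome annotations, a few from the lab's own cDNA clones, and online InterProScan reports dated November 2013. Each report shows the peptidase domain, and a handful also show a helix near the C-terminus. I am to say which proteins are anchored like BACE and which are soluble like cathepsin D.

I will put every original sequence through standalone TMHMM and SignalP before classifying anything. When these reports were made, the web service could return domains but drop helices for exact UniProt matches, apparently for licensing reasons. Changing a single residue brought the helices back. Our public sequences may well have been recognized, so their blank tracks tell me nothing yet. The peptidase matches can stay.

Next I will align the proteins and inspect their ends against transcripts. BACE-like enzymes run roughly 100 residues longer than soluble cathepsins, and a gene model that stops early could lose its anchor while retaining the domain. A helix after the catalytic domain supports anchoring, whereas one at the start may be a signal peptide.

The evidence for the omission is thin, and I cannot assume today's service shares it. Before using that service, I would submit human BACE1 from UniProt alongside a copy with one conservative substitution and see whether only the copy gets a helix.

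Only complete proteins with a fresh negative go down as "predicted soluble". Untested blanks remain "undetermined".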